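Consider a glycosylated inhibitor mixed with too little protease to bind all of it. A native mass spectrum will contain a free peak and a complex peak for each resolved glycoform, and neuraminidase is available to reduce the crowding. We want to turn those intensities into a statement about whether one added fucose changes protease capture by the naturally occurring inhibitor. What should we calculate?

A glycoform's complex intensity C and free intensity U both scale with its abundance, so C/U cancels abundance. Take two glycoforms of one genetic variant, differing only by a fucose (146 Da), and label them 1 with it and 0 without. They share the same protease supply, so compare them as F = (C₁/U₁)/(C₀/U₀). Above one, the fucosylated form gives relatively more complex.

Each C/U still depends on capture and on signal response. Digestion cancels out of F only if it multiplies both ratios by the same factor, and retaining the fucose does not guarantee that. For M1V alpha-1-antitrypsin with elastase, F exceeds one in untreated protein, and neuraminidase removes the difference. A lost contact between the Asn271 glycan and the reactive center loop might explain this, as might overall charge loss or the acidic incubation.

Digested intensities alone therefore cannot recover the native F. Measure untreated and digested aliquots in the same ammonium acetate buffer, with equal substoichiometric protease doses, and repeat independently. Where the two values differ by more than their scatter, take the untreated F as your measure of native behavior.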